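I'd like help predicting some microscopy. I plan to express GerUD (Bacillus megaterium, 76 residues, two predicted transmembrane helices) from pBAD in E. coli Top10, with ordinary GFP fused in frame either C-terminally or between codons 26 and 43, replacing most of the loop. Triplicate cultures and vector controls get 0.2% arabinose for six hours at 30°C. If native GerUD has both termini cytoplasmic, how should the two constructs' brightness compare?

Ordinary GFP folds and forms its chromophore well in the E. coli cytoplasm. When it is carried unfolded through the Sec translocon into the periplasm, it generally misfolds and gives little fluorescence. Its brightness therefore reports which side of the inner membrane it occupies.

With two transmembrane helices and both termini in the cytoplasm, GerUD forms a hairpin whose loop faces the periplasm. The C-terminal fusion should therefore be clearly brighter, with fluorescence ideally outlining the cell, although overexpression may add some patches or polar spots. The loop fusion should be dim or dark, close to the vector control, because the first helix directs the GFP that follows it outward. Six hours at 30°C is ample for the cytoplasmic GFP to mature.

You might wonder whether putting roughly 240 residues into such a small protein could destabilise it or prevent full-length expression. It could, but that would also dim the loop construct, so the predicted ranking stays the same. It matters only if you later use the darkness as independent evidence for a periplasmic loop, in which case an anti-GFP blot would show whether the full-length fusion is present. The bright C-terminal fusion supports a cytoplasmic C-terminus on its own.

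Imaged at the same exposure, your triplicates should show fluorescent cells with the C-terminal fusion and near-background cells with the loop fusion.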